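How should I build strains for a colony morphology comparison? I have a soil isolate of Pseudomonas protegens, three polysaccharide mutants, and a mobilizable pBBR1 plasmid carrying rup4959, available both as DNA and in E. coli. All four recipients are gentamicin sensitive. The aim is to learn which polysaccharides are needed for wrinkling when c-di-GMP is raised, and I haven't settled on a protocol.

Best answer: You will select for one gene on the plasmid and draw conclusions from another. Whenever that is so, copies that have lost the second function can pass unnoticed, which makes intact arrival more important than colony yield.

For your construct, the one warning comes from P. putida, where electroporation reportedly rearranges it and conjugation does not, for unknown reasons. Whether P. protegens shares the problem needs checking. If so, a resistant clone with a broken cyclase would stay smooth, and an irrelevant polysaccharide would seem necessary.

I would use triparental mating. Mix roughly 0.75 mL each of overnight recipient, donor and pRK600 helper cultures. Rinse, resuspend in 50 µL LB, and incubate on a filter on nonselective agar overnight at 30°C. The P. putida selection is gentamicin at 50–100 µg/mL plus nitrofurantoin at 100 µg/mL, so first test that your isolate tolerates nitrofurantoin and that no parent grows on the combination.

Streak 50 or more exconjugants per strain and examine them under a stereomicroscope after two days. For smooth strains, verify the plasmid by sequencing, cure it, mate it in afresh and examine another 50. Credit a polysaccharide only if smoothness persists and complementation reverses it.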